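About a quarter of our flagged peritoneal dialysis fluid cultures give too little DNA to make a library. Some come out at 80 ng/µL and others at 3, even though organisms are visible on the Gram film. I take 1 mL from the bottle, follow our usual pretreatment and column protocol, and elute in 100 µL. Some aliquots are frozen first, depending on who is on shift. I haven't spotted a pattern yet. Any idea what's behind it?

My first suspect is freezing, which can rupture bacteria, especially Gram-negatives, so pretreatment washes or DNase remove their DNA.

1. Split a few positive bottles into fresh and frozen aliquots and extract them together. If frozen loses, pretreat first and freeze the pellet. If the pretreatment is host depletion, also try omitting it and using an inhibitor-removal kit, since culture may have enriched the microbes enough. Compare yield, purity and human read fraction.
2. Check whether failures are staphylococci, enterococci or yeasts. If so, incomplete lysis is likely, so add bead beating.
3. Sparse growth or a lost pellet can still follow a positive film. For tiny pellets, spin 5 mL at 10,000 g for ten minutes.

Meanwhile, elute in 30 to 50 µL and measure by Qubit. Your 3 ng/µL extracts hold about 300 ng, so bead concentration into 12 µL may rescue them. Failing that, extract from the subculture.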